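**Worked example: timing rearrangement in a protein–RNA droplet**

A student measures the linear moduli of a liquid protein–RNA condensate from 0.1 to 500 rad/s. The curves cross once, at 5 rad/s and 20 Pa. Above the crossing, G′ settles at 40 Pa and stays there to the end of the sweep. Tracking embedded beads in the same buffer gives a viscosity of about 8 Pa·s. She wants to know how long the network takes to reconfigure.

A hastily inverted crossover frequency would understate the reconfiguration time, possibly more than tenfold, in a droplet with a substantial fast conformational mode. The trouble arises when that mode's viscosity exceeds roughly a quarter of the slow mode's. One must then fit both moduli to two Maxwell components and take the longer time.

These data leave no room for such a contribution. A lone Maxwell mode crosses at half its plateau modulus, and 20 Pa is half of 40 Pa. Its viscosity also equals the plateau modulus divided by the crossover frequency:

η = (40 Pa)/(5 rad/s) = 8 Pa·s

This is the whole viscosity measured independently with beads. Because the viscosities of modes add, a substantial second mode would have made the bead value noticeably larger.

The student should therefore use the ordinary calculation:

τ = 1/ωx = 0.2 s

Her frequency is already in radians per second, so no factor of 2π is needed. She reports a reconfiguration time of 0.2 s, with an uncertainty taken from replicate droplets.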